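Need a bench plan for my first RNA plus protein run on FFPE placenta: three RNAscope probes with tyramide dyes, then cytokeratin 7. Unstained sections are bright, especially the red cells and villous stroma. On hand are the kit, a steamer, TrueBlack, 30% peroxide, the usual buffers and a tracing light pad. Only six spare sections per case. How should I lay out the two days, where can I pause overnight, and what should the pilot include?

Run RNA first, CK7 second and TrueBlack last, if needed. Photobleach between amplification and detection, since alkaline peroxide weakens signal if used before hybridization and can fade dyes after detection.

On day one, bake for an hour at 60°C, dewax, apply kit peroxide for 10 minutes and steam in retrieval buffer for 15. Rinse, dip in ethanol, dry and draw a barrier. Give Protease Plus for 30 minutes and probes for two hours, both at 40°C. Wash and pause overnight in 5x SSC at room temperature.

On day two, run the three AMPs and rinse in PBS. Bleach for 30 minutes on the light pad in a clear dish of fresh 4.5% peroxide and 24 mM NaOH in PBS. Rinse thoroughly in sterile water, then wash buffer. Run each channel's HRP, tyramide (start at 1:1500) and blocker. Serum block for 30 minutes, then give CK7 and its fluorescent secondary an hour each. The primary can instead sit overnight at 4°C. Put CK7 in green, where background is worst. Finish with DAPI, TrueBlack (1:20 in 70% ethanol, 30 seconds), detergent-free PBS rinses and aqueous mountant.

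Pilot seven sections from a surplus placenta: unstained, positive control probes and dapB without primary (both with and without bleach), the full panel, and CK7 alone without protease. Image the unstained and full panel in PBS before and after quenching to save sections. Bleaching may still cost some dots, so shorten it if positive counts fall.

If protease weakens CK7, shorten it to 15 minutes or try another clone. Red cells may stay visible despite both treatments, so mask or spectrally unmix them during analysis.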